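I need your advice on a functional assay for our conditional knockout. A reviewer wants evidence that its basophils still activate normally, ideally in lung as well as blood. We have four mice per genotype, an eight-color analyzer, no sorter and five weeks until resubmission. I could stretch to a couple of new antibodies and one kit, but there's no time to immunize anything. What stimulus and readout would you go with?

I'd stimulate with anti-IgE and read out by flow, using CD200R upregulation in blood and intracellular IL-4 in both tissues. Basophils from naive mice already carry IgE, so you need neither immunization nor sorting. Assuming you have the gating antibodies and anti-IgE, buy anti-CD200R (OX-110), anti-IL-4 (11B11, in PE) and a fixation/permeabilization kit.

1. Pilot on spare wild types in the first two weeks. Titrate anti-IgE, such as RME-1, from 0.1 to 3 µg/mL and choose a submaximal and a maximal dose, since saturation can hide a modest defect.

2. Collect blood into heparin, because EDTA blocks activation. Perfuse the lungs, digest for about 30 minutes with collagenase and DNase without dispase, then wash and rest for an hour.

3. For CD200R, stimulate 50 µL of blood diluted 1:1 in RPMI for two hours at 37°C. For IL-4, stimulate leukocytes from about 100 µL of blood, or 2 to 3 million lung cells, for four hours with brefeldin A. Include medium alone and PMA/ionomycin (50 ng/mL and 1 µM), which bypasses the receptor.

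4. Stain for viability, CD45, a CD3/CD19/Ly6G/Siglec-F dump, c-Kit, CD49b, IgE, CD200R and IL-4. Gate CD45-intermediate, CD49b-positive, IgE-positive cells lacking dump markers and c-Kit, aiming for at least 300. Stimulation can dim IgE staining, so use a different detection clone and check the gate in the pilot.

5. Run two mice per genotype on each of two days in week three, leaving time for analysis and writing.

Compare baseline surface IgE too, since unequal loading can mimic a signaling difference. If lung responds poorly to anti-IgE in the pilot, try anti-FcεRIα (MAR-1, 1 µg/mL). Anti-CD200R3 (Ba13) can leave responsive lung basophils looking inactive, though this varies between labs, so check it against MAR-1 before relying on it. Another fallback is IL-3 plus IL-33 (10 ng/mL each), which tests cytokine-driven activation instead. If the reviewer means degranulation, substitute CD63 at 15 to 30 minutes for CD200R.

Plot every mouse and report the difference with its confidence interval. Four per group can support "no major defect," but not strict equivalence.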